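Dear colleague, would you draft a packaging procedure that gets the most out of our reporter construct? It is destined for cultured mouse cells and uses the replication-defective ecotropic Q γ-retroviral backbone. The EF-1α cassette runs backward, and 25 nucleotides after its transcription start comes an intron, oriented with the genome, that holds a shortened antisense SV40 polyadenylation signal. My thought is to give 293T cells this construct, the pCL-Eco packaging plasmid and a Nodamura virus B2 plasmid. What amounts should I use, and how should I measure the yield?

Take B2 out of the mix. It suppresses RNA interference and helps backward cassettes that lack your intron, so using both looks sensible. Yet with that intron in an inverted EF-1α cassette, B2 reduces the titer of ecotropic Q from 293T cells, for reasons that remain unsettled. The intron is designed to end the opposing transcript early and then splice out of the genome before packaging, and it is the stronger of the two aids when each is used singly.

1. For every 9.5 cm² well, make a calcium phosphate precipitate with 2 μg of your construct and 2 μg of pCL-Eco.
2. Harvest even if the producers look dark, because the intron silences their reporter.
3. Put dilutions of the supernatant on a counted number of mouse cells, and score one that leaves fewer than 25% positive.
4. Multiply the positive fraction by the cells seeded, then divide by the mL of supernatant added, to get transducing units per mL.

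Plan around a yield near one million units per mL, and prepare just those two plasmids.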